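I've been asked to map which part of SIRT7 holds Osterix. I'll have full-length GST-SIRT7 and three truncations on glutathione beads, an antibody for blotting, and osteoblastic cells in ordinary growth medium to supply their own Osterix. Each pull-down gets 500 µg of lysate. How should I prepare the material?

My bait is an enzyme, and my prey comes from cells where that enzyme is already working. Enzymes often grip what they act on better than what they leave behind, so a protein can be abundant while its bindable form is scarce.

Cellular sirtuins probably strip Osterix of its acyl groups before harvest, which would explain why SIRT7 captures little from untreated osteoblasts. I could get four nearly blank lanes beside a handsome input, and write off a fragment that holds the binding site.

So I need to block deacylation while the cells are alive, since inhibitor in the lysis buffer can't put anything back. I'll give 10 mM nicotinamide for 24 hours, keep matched vehicle dishes, lyse cold and bind without added NAD⁺. Before using the truncations, I'll try both lysates on full-length bait and GST alone, judging each against its own input.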